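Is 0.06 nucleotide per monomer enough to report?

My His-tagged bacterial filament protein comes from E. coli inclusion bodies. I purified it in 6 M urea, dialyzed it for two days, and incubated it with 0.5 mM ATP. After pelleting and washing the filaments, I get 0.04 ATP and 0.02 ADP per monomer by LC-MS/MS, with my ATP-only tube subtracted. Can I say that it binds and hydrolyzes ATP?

An extract contains whatever nucleotide the protein brought from its host as well as whatever it bound in your assay. Even 6 M urea and long dialysis can leave ATP and ADP behind, and your ATP-only tube sees neither. The sparse evidence points to traces, but your signal is small too. Before claiming anything, extract the same batch without ever giving it ATP.

For each new prep, extract a portion immediately. Then run replicates of four tubes: filaments plus ATP (A), ATP only (B), filaments only (C), and buffer (D). Save whole-mixture aliquots at zero and several later times. Pellet and wash the rest identically, assay recovered protein, and extract in 80% methanol with labeled internal standards.

Make your calibrators in a matrix you have shown to lack nucleotide. Filament extract hides its own content in the intercept unless you treat the curve as standard addition. Put solvent injections ahead of C and D, and make sure ATP and ADP elute apart, because source fragmentation mimics ADP.

Using moles of each nucleotide and each pellet's own monomer content, report the total, (A − B)/monomer, the baseline, (C − D)/monomer, and the gain, total minus baseline. You have additional binding only if the gain exceeds replicate uncertainty. Skip the correction if the baseline proves negligible. If it is sizable, look for exchange using ATP with a label unlike your standards. Washing makes these occupancies minimum values, and fast dissociation would require an equilibrium assay.

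Pellet ADP does not establish hydrolysis. Use the ADP slopes from your saved aliquots: turnover = (slope A − slope B − slope C)/monomer concentration. Back that up with phosphate release, a mock prep, and active-site mutants, measuring a baseline for each. Don't treat mutants or EDTA as zero activity, because hydrolysis can persist with either.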